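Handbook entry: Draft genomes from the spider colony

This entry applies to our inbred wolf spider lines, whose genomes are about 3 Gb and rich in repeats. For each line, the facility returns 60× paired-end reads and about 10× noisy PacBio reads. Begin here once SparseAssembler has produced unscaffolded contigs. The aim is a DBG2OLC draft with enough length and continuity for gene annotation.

1. Plot each contig's depth against its length, because long contigs reveal the single-copy depth.

2. Remove contigs outside about half to 1.5 times that value. Deeper ones tend to be repeats that create false long-read overlaps, while shallower ones are often erroneous.

3. Remove contigs under about 300 bp, because they anchor poorly.

4. Proceed even if most contigs are gone. Long reads can supply the missing bases, and the draft may become longer and less fragmented.

5. Assemble the full set identically and compare length, N50 and BUSCO, because supporting evidence is limited.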